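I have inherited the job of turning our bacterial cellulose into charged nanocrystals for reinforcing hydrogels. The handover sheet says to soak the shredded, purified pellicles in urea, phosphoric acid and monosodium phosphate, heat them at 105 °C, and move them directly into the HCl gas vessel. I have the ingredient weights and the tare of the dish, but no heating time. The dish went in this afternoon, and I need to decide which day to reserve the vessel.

Ordinarily I would stop tomorrow when it is dry, but dry, white material can still hold urea residues, and HCl would then blacken it immediately and for good. I will instead keep the oven vented and track mass over starting dry solids until it nearly plateaus around one minus the urea mass fraction. Urea and its unstable products need two or three days to go, so I will book three days out. That estimate comes from cotton, so I will trust my own curve and test a scrap in the gas first.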